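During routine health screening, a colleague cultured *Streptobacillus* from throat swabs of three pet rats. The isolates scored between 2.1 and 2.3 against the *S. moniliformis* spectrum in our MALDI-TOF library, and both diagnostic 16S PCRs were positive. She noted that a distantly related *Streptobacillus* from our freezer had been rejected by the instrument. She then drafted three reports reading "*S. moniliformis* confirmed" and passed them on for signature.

Results like these arise when an isolate shares protein peaks and primer sites with *S. moniliformis*, as a sister species with only about 90% genome identity can. Rejecting a distant strain does not exclude that possibility. Unless our library covers the closest relatives, she should report "*Streptobacillus* sp." and note the presumptive species, even for rats. Confirmation requires near-complete 16S and placement within the species on a *groEL*, *recA* and *gyrB* tree. Evidence of this error is sparse and inconsistent across laboratories, so she should test a sequence-confirmed close relative here.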